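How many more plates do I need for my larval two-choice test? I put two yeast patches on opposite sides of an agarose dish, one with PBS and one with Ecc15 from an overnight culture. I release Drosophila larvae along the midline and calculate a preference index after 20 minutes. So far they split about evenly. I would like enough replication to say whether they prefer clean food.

Change what the dishes are made of before adding more. Larvae readily leave Ecc15-laden yeast on nutrient agar but remain in it on agarose, so you may be offering two acceptable meals. The likely reason is that overnight bacteria are in stationary phase and must resume metabolism, which yeast paste alone does not adequately support. This is an inference, as the cues have not been identified.

1. Pour LB agar containing 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Apple-juice agar works too. Nutrient plates will not draw larvae off clean yeast.
2. Resuspend the culture in PBS to OD600 200 and blend 100 µL into 0.5 g of yeast, about 500 µL. Nominal density is suspension OD × suspension volume ÷ yeast volume, giving 40. Pilot your dose, since 20–40 acts quickly and 5–10 more slowly.
3. Spot 100 µL opposite an equal patch of yeast with PBS. Leave both on the plate for 30 minutes at room temperature. That wait works, although the minimum is unknown.
4. Release at least 40 rinsed second instars and keep the dishes dark. Count larvae on each patch and off the food repeatedly for at least 2.5 hours. They enter contaminated food before rejecting it, so a preference missing at 20 minutes can be clear at 120.
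5. On nutrient agar, include clean yeast and density-matched heat-killed Ecc15 and harmless E. coli. None should be rejected.
6. Run the live mixture on LB and agarose together, with triplicate dishes in three independent experiments.

That last comparison tells you whether your substrate hid a preference. Extra agarose replicates cannot do so, and neither can colony counts, which show only that the cells are alive.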